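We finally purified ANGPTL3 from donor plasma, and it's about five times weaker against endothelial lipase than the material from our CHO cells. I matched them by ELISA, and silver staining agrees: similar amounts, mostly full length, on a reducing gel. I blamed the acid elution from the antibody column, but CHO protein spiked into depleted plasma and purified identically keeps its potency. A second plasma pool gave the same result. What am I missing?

My first suspect is oligomeric state. ANGPTL3 needs to be a trimer to inhibit endothelial lipase. Cultured cells secrete mostly trimers, whereas most circulating ANGPTL3 appears to be full-length monomer, which is probably inactive. An ordinary ELISA and a reducing gel count both, and your spike control only shows that trimers survive purification.

Next is a bound partner, such as ANGPTL8 or an apolipoprotein, that either masks the inhibitory region or supports activity and is lost on elution. Third is a modification, such as different glycosylation or a small N-terminal clip near the inhibitory region, which would still look full length.

Run both preparations on blue native and nonreducing gels and blot them, judging assembly from the native gel. Then measure trimers using one N-terminal monoclonal for both capture and detection, so a monomer's single epitope gives no signal. Calibrate with CHO protein confirmed as trimeric, and check for cross-reaction with ANGPTL3/8.

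Separate each preparation by size exclusion and measure inhibition, trimer and total ANGPTL3 across the fractions. Assay fractions of unpurified plasma too, to see whether purification changes the forms. Don't rely on size markers, because circulating monomer elutes early and overlaps the trimer. If the preparations are equally potent per trimer, assembly is your answer, and you should match them that way from now on.

If the gap persists, mix the preparations. Suppression of the CHO activity points to a copurifying factor, so try a high salt wash before elution. Simple additivity points to the protein itself, so use mass spectrometry to check termini, glycans and partners, and compare potency after native deglycosylation, with mock treated controls.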